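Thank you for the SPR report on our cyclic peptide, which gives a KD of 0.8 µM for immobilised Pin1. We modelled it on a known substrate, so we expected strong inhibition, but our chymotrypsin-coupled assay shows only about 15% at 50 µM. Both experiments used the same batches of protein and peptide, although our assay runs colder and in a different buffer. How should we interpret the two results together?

The likeliest explanation is that your peptide binds Pin1's WW domain and leaves the catalytic site largely free. Assuming you used full-length protein, both domains recognise similar phosphorylated motifs, and substrate-like peptides often prefer the WW domain. A KD of 0.8 µM at the catalytic site should give almost complete inhibition at 50 µM with substrate well below Km.

I would consider the possibilities in this order:

1. The peptide binds the WW domain. The clearest test is SPR against each isolated domain. With your existing protein, competition with a known WW-selective ligand is quicker. Binding to the WW domain with little catalytic-domain binding would reconcile both results.
2. Chymotrypsin is destroying the peptide. The assay uses a lot of protease, and cyclisation does not guarantee protection. Incubate the two under assay conditions, quench with acid and check by LC-MS, looking for fragments or an 18 Da gain from ring opening. If it is cleaved, add chymotrypsin immediately before substrate, or use a protease-free assay such as NMR exchange.
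3. Binding is weaker or slower in your assay conditions. Phosphate recognition is sensitive to pH, salt and competing phosphate or sulfate, although the gap here is several hundredfold. Repeat SPR in your assay buffer, as near the assay temperature as practical, and try a thirty-minute preincubation without protease.
4. The assay is underreporting inhibition. Confirm that the rate, after subtracting uncatalysed isomerisation, halves when you halve Pin1, and that a known inhibitor works.

Start with the LC-MS check and Pin1 titration, which take about an afternoon, while arranging the domain comparison. If none of these explains the gap, confirm the affinity in solution by ITC to exclude a surface artefact.

For now, describe the peptide as a Pin1 binder by SPR with little inhibition under the conditions tested. A WW ligand could still be useful for blocking Pin1 interactions, but for catalytic inhibitors, screen further designs against the isolated catalytic domain.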